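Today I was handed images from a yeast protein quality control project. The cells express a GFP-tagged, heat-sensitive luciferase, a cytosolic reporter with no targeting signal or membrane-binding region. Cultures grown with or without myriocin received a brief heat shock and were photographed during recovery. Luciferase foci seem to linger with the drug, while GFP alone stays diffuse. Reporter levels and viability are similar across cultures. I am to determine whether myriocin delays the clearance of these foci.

Foci like these form when heat unfolds luciferase and it collects in deposits, which disappear as chaperones recover the protein or the cell degrades it. Their persistence is therefore a reasonable readout of clearance.

Does the drug complicate that reading? It would if I were overexpressing a protein bound for the plasma membrane. When sphingolipid synthesis is blocked, even inert GFP with a membrane anchor can form puncta and hinder growth, so I would need that construct as my baseline. But this luciferase lives in the cytosol and has nothing to send it to a membrane. Soluble GFP already shares its compartment, and an anchored version would test a delivery route that my reporter never uses.

I'll do the ordinary analysis. With filenames masked, I'll count the fraction of cells with foci at each recovery time, check the unheated samples for background, and compare the treated and vehicle curves using independent cultures as replicates. If the treated curve declines more slowly, I'll report that myriocin delays clearance of luciferase foci.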